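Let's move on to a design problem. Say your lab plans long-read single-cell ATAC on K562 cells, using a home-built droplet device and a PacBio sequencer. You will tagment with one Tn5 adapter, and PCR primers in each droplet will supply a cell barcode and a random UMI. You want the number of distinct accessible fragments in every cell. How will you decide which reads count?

Notice that one adapter serves both ends. In GM12878 libraries with that design, MobiCube droplets and Nanopore sequencing, most dual-barcode reads repeat their UMI, and rejecting them as artifacts loses about half the usable reads. Your instruments may give another proportion.

So start by keeping them, and examine about 100,000 reads before filtering on clipping. Look for diverse UMIs that match within reads far more often than after shuffling within cells. Given that, retain matching reads whose inserts align once, alongside your other valid reads, and deduplicate by cell barcode and coordinates.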